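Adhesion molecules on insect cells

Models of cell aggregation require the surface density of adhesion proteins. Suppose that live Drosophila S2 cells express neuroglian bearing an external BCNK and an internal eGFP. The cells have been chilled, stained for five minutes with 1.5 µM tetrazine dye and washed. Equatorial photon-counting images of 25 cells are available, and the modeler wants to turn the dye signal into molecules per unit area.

Dye counts reveal only the molecules that reacted, and on living cells these may be a minority. A burst lasting a minute or two gives way to much slower labeling, contrary to solution kinetics. About one exposed site in five is a provisional expectation for mammalian cells, but findings differ among laboratories, and S2 cells need their own measurement. Longer, warmer or stronger staining is unlikely to close the gap, and stronger staining may harm the cells.

Use eGFP as the reference. First incubate free dye with 500-fold excess BCNK for 30 minutes to remove quenching. Obtain B, the count rate per particle, for both fluorophores by solution fluorescence correlation spectroscopy with unchanged microscope settings. Within a common membrane mask on unsaturated images, convert each channel using N = mean counts / (pixel dwell time × B). Correct for dark eGFP by dividing its number by 0.8.

The ratio N(dye) / N(eGFP) gives the actual yield. Supply the model with N(eGFP) / (πw₀z₀), where w₀ and z₀ are the focus's lateral and axial radii.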